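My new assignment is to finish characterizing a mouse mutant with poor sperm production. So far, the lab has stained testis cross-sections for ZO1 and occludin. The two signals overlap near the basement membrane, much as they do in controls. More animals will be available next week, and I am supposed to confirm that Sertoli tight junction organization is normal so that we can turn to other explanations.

Every image we have cuts the junctions edge-on. The mesh runs parallel to the tubule wall, so even a severely fragmented one could give these overlapping basal signals. For now, I can only say that the proteins remain basal. To judge continuity, I need surface views of whole-mount tubules, with controls processed alongside.

1. I will remove the tunica albuginea from one fresh testis per mouse and tease the tubules apart in PBS.
2. I will remove interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, then wash.
3. I will fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂, then wash.
4. I will permeabilize for 25 minutes in PBS with 0.25% Triton X-100 and 0.05% Tween 20, then wash.
5. I will block for 1–2 hours in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. I will stain overnight at 4°C for ZO1 and for WT1, which marks Sertoli nuclei, then wash, add secondaries for 1–2 hours, wash and mount. Occludin staining would need validating on control tubules.
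7. I will take confocal stacks through the junctional layer and make maximum-intensity projections, excluding the far wall because its signal could fill gaps.

I am looking for continuous cell borders versus disconnected pieces. If controls look broken, I should suspect my handling or staining. Junctions remodel with stage, so I will sample several regions per mouse. The fraction of cells with unbroken outlines is a reasonable but unvalidated score. Sensitivity to mild defects is unknown, and germ cell loss could itself change the pattern.

I will section the other testis for claudin-11, claudin-3 and JAM1, since the last two can shift while ZO1 stays basal. Even continuous ZO1 would leave membrane contacts to be checked by electron microscopy, and sealing by interstitial sulfo-NHS-LC-biotin injection in separate testes.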